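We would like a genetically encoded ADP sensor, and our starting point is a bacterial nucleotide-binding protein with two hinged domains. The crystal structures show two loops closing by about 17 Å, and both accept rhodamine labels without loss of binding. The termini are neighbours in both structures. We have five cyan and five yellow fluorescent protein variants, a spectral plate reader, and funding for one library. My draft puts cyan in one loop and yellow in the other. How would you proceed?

Fuse the fluorescent proteins to the termini and screen circular permutants there. Tolerating rhodamine does not show that a loop will accept a whole protein, and two insertions may spoil folding or closure. Neighbouring termini can still give a good signal, probably because binding reorients the fluorophores. The evidence favouring them is narrow, so keep loops as your fallback.

1. Build donor–linker–intact protein–linker–acceptor with exchangeable cassettes.
2. Make sure your variants include native and circularly permuted forms, then clone all 25 pairings. Winners are hard to predict.
3. Collect full spectra from bacteria before and after metabolic inhibition, alongside an established sensor.
4. Keep clones whose two peaks reproducibly move in opposite directions, whichever one rises.
5. Try three, five and seven residues in each linker independently.
6. Confirm reversible FRET by donor lifetime, using E = 1 − τ(sensor)/τ(donor alone).

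Inhibition also changes ATP, so titrate purified hits with ADP, ATP and mixtures. Fusion can alter selectivity enough for millimolar cytosolic ATP to mask ADP. Finally, recalibrate in the compartment you will image.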